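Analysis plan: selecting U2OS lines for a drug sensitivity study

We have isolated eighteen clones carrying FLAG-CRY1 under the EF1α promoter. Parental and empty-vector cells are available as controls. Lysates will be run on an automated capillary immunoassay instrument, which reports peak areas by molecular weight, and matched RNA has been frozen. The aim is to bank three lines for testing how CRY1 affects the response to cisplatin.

Total CRY1 peak area will not be an entry requirement at any stage. By inhibiting CLOCK-BMAL1, constitutive CRY1 reduces both its endogenous counterpart and the PER proteins that shield it from degradation. A functional line can thus carry far more CRY1 mRNA than parental cells, repress its targets more strongly, and still contain less CRY1 protein. Shortlisting the largest peaks could eliminate it.

1. We will harvest replicate cultures in one format, since suspension growth can itself lower CRY1.
2. All clones with a full-length anti-FLAG peak will advance, including those with small peaks.
3. We will run equal protein amounts with anti-CRY1, using settings that quantify signals at and below parental. After confirming that the tagged and endogenous forms resolve, we will report each area and their sum. A reduced endogenous peak supports transgene activity.
4. Every FLAG-positive clone will undergo DBP qPCR alongside both controls. Relative expression is 2^(−ΔΔCt), where ΔCt is DBP Ct minus reference Ct, and ΔΔCt is clone ΔCt minus control ΔCt. The reference will be nonglycolytic, because CRY can repress glycolysis.
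5. We will assay PER1 and PER2, which should decrease, and BMAL1, which should increase.
6. Clones will be ranked on repeatable DBP repression and agreement with that pattern, with cutoffs drawn from variation among control replicates. Those without tagged protein or a target response will be dropped. Cisplatin sensitivity will play no part in selection.
7. Where total protein is low, we will measure total CRY1 mRNA to check for silencing and determine whether FLAG could mask the antibody's epitope.

Evidence for reduced total protein is sparse, and faster degradation remains a proposed explanation. We will therefore accept a decrease without requiring one, and see whether independent clones agree. Banked lines will be described as having increased CRY1 activity.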